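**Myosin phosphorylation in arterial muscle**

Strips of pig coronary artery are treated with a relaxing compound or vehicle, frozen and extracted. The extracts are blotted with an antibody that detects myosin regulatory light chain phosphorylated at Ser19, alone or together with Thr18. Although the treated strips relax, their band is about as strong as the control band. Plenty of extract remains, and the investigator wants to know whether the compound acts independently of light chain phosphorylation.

The blot cannot settle this. A molecule that loses its Thr18 phosphate still binds the antibody, so the doubly phosphorylated form can fall while the singly phosphorylated form rises to fill the band. Mass distinguishes them, because each phosphate adds 79.97 Da.

Select a protease that leaves both residues and the epitope on one peptide. Denature, reduce, alkylate and digest 100–200 µg of each extract. Give every digest equal amounts of heavy synthetic standards for both forms and for an unmodified light chain peptide, then desalt. Capture the phosphopeptides overnight at 4°C with the blotting antibody covalently coupled to beads, and capture the unmodified peptide on separate antibody beads. Wash, elute onto a MALDI target and confirm peak identities.

For each form, calculate:

Fold change = (endogenous/standard in treated tissue) ÷ (endogenous/standard in control tissue)

Divide by the unmodified peptide's fold change, and report the forms separately, using replicate captures to judge noise. Opposing changes reveal a response that the band concealed. Relative peak heights do not give occupancy, and locating a lone phosphate requires MS/MS.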